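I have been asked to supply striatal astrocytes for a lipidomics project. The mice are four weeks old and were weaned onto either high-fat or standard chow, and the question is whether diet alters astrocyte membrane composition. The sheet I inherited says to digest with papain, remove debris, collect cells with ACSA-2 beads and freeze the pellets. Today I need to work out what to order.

A lipid extract cannot tell me which cell contributed what, so what else will be in my pellet? In forebrain this young, roughly a third of the captured cells can be O4-positive oligodendroglia, probably because some display ATP1B2, which ACSA-2 recognizes. Their lipids would be credited to astrocytes. Debris removal leaves these cells, and another column would just recapture them.

I therefore need anti-O4 beads, used first. After a 10-minute Fc block, I will add the datasheet dose for 15 minutes in the fridge, wash, and load 500 µL onto a rinsed MS column in the magnet. My astrocytes will be in what drips through, including three 500 µL washes. That fraction gets pelleted, labelled for 15 minutes with ACSA-2 beads (10 µL in 100 µL total), washed and selected over two new columns.

I can hope for purity to rise from around 60% to around 85%, but support for those numbers is slim. I will split a practice suspension, deplete half, and compare yield and ACSA-2, O4 and viability staining. Each diet group will also need its own purity check.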